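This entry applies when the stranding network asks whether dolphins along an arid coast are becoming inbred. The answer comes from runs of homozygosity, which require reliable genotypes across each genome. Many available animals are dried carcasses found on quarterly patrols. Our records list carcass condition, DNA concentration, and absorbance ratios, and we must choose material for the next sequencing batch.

Submitting the most concentrated skin extract is standard, but concentration does not predict integrity. Fragmented DNA can reduce usable coverage, hiding heterozygous sites and distorting inbreeding estimates.

1. Score decomposition from 1 to 5, because the best tissue changes. Skin serves at stages 1–3, while stage 4 needs degraded-DNA libraries.
2. From mummified animals, at stage 5, cut deep back muscle. It can retain longer DNA than skin, probably through shelter from weather.
3. Freeze it bagged at −20 °C without ethanol, because room-temperature ethanol tends to preserve it less well. Store accompanying skin in ethanol.
4. Collect enough for several extractions, as muscle yields are low and uneven.
5. Compare both tissues by electrophoresis, since the supporting evidence is modest and laboratories differ. Judge integrity, quantity, and purity separately against provider limits.
6. Sequence shallowly first, because microbial DNA can look intact while contributing no dolphin coverage.
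7. Compare inbreeding at matched host coverage, so that preservation is less easily mistaken for biology.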